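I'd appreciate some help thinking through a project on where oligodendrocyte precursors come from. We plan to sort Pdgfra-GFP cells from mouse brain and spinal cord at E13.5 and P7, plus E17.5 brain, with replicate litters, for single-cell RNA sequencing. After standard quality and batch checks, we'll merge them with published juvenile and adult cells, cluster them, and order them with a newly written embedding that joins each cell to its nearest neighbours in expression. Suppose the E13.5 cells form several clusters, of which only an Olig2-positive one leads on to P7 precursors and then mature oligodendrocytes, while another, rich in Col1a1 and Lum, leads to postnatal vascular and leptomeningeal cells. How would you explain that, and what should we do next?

Let's first ask what we sorted. Pdgfra is expressed by oligodendrocyte precursors, but also by meningeal and perivascular mesenchyme, so we should expect more than one lineage in the tube. Olig2 points to the neural lineage, while Col1a1 and Lum point to fibroblast-like cells.

Could the new embedding have invented the two paths? Nearest-neighbour ordering suits continuously differentiating tissue, where all intermediate states are sampled and resemblance tracks ancestry. Our material partly meets those conditions. Oligodendrocyte maturation is asynchronous and supplies intermediates, but we have gaps between ages, with E17.5 bridging only the brain. That could distort the fine ordering. To overturn the main split, though, the algorithm would have to mismatch neural and mesenchymal cells, which differ across large expression programmes. That is unlikely, particularly when the clusters and their markers support the same pairing independently of the embedding.

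We also rely on the early sample containing the ancestors of the later one. Some precursors, notably dorsally derived ones, only switch on Pdgfra after E13.5 and could converge on the same state. This limits any claim that our E13.5 cells supply all P7 precursors, but leaves the two identities intact.

Our best explanation is therefore that embryonic Pdgfra-positive cells already comprise distinct populations: Olig2-positive cells of the oligodendrocyte lineage, and mesenchymal precursors of vascular and leptomeningeal cells. Sharing the reporter does not imply a shared bipotent progenitor. Next, we should confirm the paths with an established trajectory method and locate both populations in sections. Then we can pulse-label around E13.5 with Pdgfra-CreER, alongside Olig2-CreER and a fibroblast driver such as Col1a2-CreER, and score descendants at P7 and later with Sox10, Col1a1 and Lum. We expect Pdgfra tracing to label both populations and the restricted drivers to separate them, while the unlabelled fraction, allowing for recombination efficiency, indicates how much later waves contribute.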